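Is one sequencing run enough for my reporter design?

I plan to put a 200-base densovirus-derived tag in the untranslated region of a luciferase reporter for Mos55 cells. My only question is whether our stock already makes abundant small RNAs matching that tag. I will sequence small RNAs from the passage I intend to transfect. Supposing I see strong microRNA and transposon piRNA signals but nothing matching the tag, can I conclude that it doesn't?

A small RNA library is made by attaching adapters to the short RNAs in an extract, copying them and sequencing a sample of the copies. Abundant populations turn up many times, so the library is a direct measurement of the thing you care about.

Empty profiles cause trouble when people use them to declare cells uninfected. A Mos55 stock can be positive for densovirus by RT-PCR and still give no detectable densoviral small RNAs, so that claim needs a direct test. You, however, are asking only whether abundant matching small RNAs exist. A good library answers that whether or not the cells harbour virus, and the ordinary workflow will do.

1. Extract RNA from the passage you will transfect, grown under the conditions you will use, with a method that retains short RNAs.
2. Prepare the library with a size selection wide enough to include both siRNAs and piRNAs. After sequencing, trim the adapters and keep reads of 18–32 nt.
3. Confirm that microRNAs and transposon piRNAs are well represented. This shows that you recovered both the shorter and the longer RNAs.
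4. Align the reads to both strands of the exact tag in your construct. Allow a mismatch or two so that near matches are counted as well.
5. Count 18–23 nt and 24–32 nt matches separately for each strand. Divide each count by the total retained reads and multiply by one million, and report the sequencing depth alongside.
6. Word the result as a statement about small RNAs, for example "no small RNAs matching the tag were detected in this stock."

With the result you describe, you have no need of RT-PCR for this question. Conclude that the stock does not make abundant small RNAs matching the tag, and go ahead with the reporter.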